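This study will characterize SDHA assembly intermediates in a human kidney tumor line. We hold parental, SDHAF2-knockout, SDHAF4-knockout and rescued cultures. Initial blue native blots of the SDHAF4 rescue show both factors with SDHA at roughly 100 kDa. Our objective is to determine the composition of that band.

We will assign the band by comparison with purified candidate complexes and individual components run on the same gel. Summed mass will not be a criterion, because the small, disordered SDHAF4 can displace complexes upward and enter unrelated bands as self-oligomers.

Standards will comprise dilution series of all three proteins, SDHA paired with each factor, and the ternary complex. We will verify composition, keep complexes at 4 °C to limit dissociation, and blot full lanes for every component. Published migration is not consistent, so the analyst must establish positions in our system first.

If SDHA standards containing SDHAF4 migrate near 150 kDa, we will provisionally call the 100 kDa band SDHA–SDHAF2, possibly with free SDHA. SDHAF4 signal matching a rung of its purified ladder will be labeled as inferred oligomer. Any membrane candidate will be retained until tested under matched detergent and lipid or spiked into extract.

We will then check assignments by co-immunoprecipitation across knockout and rescue lines, measuring expression because excess SDHAF4 may create oligomers. Matching migration alone will count as support rather than proof.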